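**Scheduling a strain series**

Deleting a mycobacterial ESX-5 secretion gene is meant to reveal what that gene does. Slow-growing species tolerate the loss only if their outer membrane is leaky, so recovering a mutant selects for unrelated envelope defects. Those defects can then be blamed on the deleted gene.

Delivering a gene editor with polyethylenimine is meant to yield lastingly edited human cells. Yet their share can fall even when the edit is harmless, probably because they received the most toxic reagent and are outgrown. In each case, the cells that prosper are those that somehow avoided the treatment's cost.

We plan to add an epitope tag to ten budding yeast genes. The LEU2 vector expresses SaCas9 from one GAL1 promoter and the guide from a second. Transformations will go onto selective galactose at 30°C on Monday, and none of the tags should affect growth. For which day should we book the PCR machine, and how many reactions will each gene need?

Both answers depend on which colonies are picked. Cells with intact plasmids pay for nuclease expression and repair, much as edited human cells seem to pay for delivery. The counterpart of the leaky membrane is recombination between the promoters, which probably removes editing machinery but leaves LEU2. Such cells form large colonies, so a midweek screen would understate editing and prompt needless repeats. Whereas early readings flatter the human cultures, they shortchange these plates.

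1. Plate sparsely and book Friday or Saturday, when small colonies should be ready.
2. With this two-GAL1 vector, pass over large colonies, however harmless the tag. Size offers no such guidance with one GAL1.
3. Screen eight to twelve small colonies per gene, using primers outside the donor arms, to estimate the edited fraction p.
4. For repeat transformations, allow ln(0.05)/ln(1 − p) colonies, rounded up, for a 95% chance of a positive. At p = 0.4, that is six.
5. Sequence clean positives.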